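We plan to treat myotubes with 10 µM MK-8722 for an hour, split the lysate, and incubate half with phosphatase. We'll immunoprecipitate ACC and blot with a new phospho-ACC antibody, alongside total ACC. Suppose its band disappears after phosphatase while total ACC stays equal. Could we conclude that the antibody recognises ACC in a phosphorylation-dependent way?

The obvious worry is protein loss during incubation, but equal total ACC would exclude that. Your dose also catches the eye, because strong treatments can cause damage that gets confused with their intended action. Excessive light-driven silencing of inhibitory neurons, for example, can derange cortex and possibly hide their normal function.

Indeed, 10 µM MK-8722 impairs respiration and can activate AMPK through AMP. Anyone claiming a purely allosteric effect should use the lowest effective dose, about 1 µM, and monitor phospho-Thr172. Your claim, however, concerns the antibody. Both halves come from one lysate, and the phosphate is the same however AMPK was activated. Keep your dose, and draw that conclusion if the band disappears.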